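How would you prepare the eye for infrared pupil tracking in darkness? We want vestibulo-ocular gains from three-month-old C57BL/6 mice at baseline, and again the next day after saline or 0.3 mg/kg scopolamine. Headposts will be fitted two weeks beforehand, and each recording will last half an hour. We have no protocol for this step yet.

Lingering effects of surgery are an obvious worry, but two weeks allows ample recovery.

The catch is that the customary preparation acts at the site your drug occupies. Pushing on a blocked pathway achieves little, and pushing harder invites side effects.

Ordinarily I'd suggest pilocarpine to keep the pupil small. Scopolamine blocks its receptors on the sphincter, though, and by users' accounts it isn't enough. You would collect good baselines and then lose tracking after the drug.

Ease the adrenergic dilator as well. Put 1–2 μL of brimonidine 0.2%/timolol 0.5% on the recorded eye when you inject, and follow with as much 1–2% pilocarpine after five minutes. Wick off the surplus, and start about 15 minutes later. These amounts and times are unvalidated, so try them first in scopolamine-treated mice in the dark. Use both drops at baseline and in saline controls too, and correct each calibration for pupil diameter.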